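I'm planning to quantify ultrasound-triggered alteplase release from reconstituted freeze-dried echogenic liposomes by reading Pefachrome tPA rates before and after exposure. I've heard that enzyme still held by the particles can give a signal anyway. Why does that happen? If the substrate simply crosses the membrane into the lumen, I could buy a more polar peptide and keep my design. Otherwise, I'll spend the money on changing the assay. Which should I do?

The mechanism is unsettled. Alteplase shielded from PAI-1 can cleave Pefachrome, but it might occupy the lumen, bilayers or aggregates, so another peptide could still miss release.

Change the assay. Read aliquots with and without a twofold molar excess of PAI-1, both intact and after 0.5% Triton. Activity that resists inhibition unless Triton comes first is shielded. Labs see different gains on lysis, so check that yours adds little beyond Triton's effect on free alteplase. Then calculate 100 × inhibited/uninhibited intact activity, and estimate release from its fall after ultrasound relative to a sham exposure.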